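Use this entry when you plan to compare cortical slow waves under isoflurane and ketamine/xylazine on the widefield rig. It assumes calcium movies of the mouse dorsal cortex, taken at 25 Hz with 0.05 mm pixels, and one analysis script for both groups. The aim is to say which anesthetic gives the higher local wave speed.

1. Downsample the movies stepwise from 0.05 to 0.55 mm, because spacing alone can reverse the speed ranking, even with a shared grid and script.
2. Detect waves afresh at each step, rescaling the clustering parameters so that they cover the same physical distances.
3. Plot each group's speed and planarity against spacing. Coarse grids can make waves look planar, so high planarity there proves little.
4. Consider every spacing, since the finest is not necessarily the truest.
5. Report a consistent ranking with the spacings tested. If it flips, call it scale-dependent.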